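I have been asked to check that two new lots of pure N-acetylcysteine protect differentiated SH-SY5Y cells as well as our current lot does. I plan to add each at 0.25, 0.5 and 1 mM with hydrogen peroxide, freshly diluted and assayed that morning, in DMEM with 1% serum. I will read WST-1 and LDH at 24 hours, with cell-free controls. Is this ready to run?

Decayed peroxide is the usual worry, but the morning's assay covers that.

What makes me pause is that several samples will be ranked under one inherited condition, which can penalise any that work best elsewhere. Chemists underrate the light-driven catalyst deazaflavin by comparing it with rivals in DMSO, a solvent that speeds its breakdown. My equivalent would be the medium. DMEM with 1% serum can hide protection by carnosic acid that appears, without pretreatment, in cells moved a day earlier to Neurobasal-A with antioxidant-free B27. A working N-acetylcysteine control wouldn't expose that, since it protects in both.

But such a bias needs candidates with different requirements, and mine are three bottles of one molecule. The medium cannot suit one better than another, and this molecule's protection is visible in DMEM. I will run the plan as written, with all three lots on the same plate, and compare their protection at each concentration.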